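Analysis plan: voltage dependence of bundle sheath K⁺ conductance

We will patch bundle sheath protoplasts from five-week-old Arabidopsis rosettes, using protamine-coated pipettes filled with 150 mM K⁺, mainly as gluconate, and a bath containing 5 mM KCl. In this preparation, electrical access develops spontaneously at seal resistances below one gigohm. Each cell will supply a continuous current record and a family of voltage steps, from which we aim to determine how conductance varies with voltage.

We will analyze cells kept at a 0 mV command from before contact and for 20–30 seconds between sweeps. Acquisition will begin once holding current has fallen to a plateau, normally within ten minutes. Records with increasing inward current will be flagged as failing.

Waiting at −60 to −80 mV for a tighter seal often destroys such cells through escalating inward current. We therefore accept open K⁺ channels at rest and will forgo standard leak subtraction. Because the basis for this choice is anecdotal, we will log every cell's drift and survival.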